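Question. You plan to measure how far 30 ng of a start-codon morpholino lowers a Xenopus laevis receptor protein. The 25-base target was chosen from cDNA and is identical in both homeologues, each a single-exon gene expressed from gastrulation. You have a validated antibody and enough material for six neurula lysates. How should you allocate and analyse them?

Model answer. A reagent designed from a finished message may also meet its precursor and disrupt processing. Morpholinos across junctions can cause intron retention, and those within internal exons can cause skipping, probably by obstructing splicing. That would ordinarily claim some embryos for RT-PCR. Both outcomes require introns, however, and these genes have none.

All the material can therefore go to protein measurement. Use three independent clutches, each providing one knockdown pool and one pool of control-injected siblings at the same stage. Run each pair on the same blot, within the linear range, and normalise to total protein. Report the three knockdown-to-control ratios, treating the clutch as the replicate.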